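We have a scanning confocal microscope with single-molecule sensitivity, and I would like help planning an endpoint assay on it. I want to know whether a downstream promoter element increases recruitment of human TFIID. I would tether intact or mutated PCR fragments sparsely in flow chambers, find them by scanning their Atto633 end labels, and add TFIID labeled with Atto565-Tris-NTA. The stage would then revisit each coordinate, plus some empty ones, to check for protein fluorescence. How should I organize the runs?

What stands out is that every DNA coordinate you revisit will contain an Atto633, while your TFIID carries Atto565-Tris-NTA. In colocalization on polystyrene-coated glass, that dye appears to attract TFIID labeled this way. Your surface may behave differently, but with this pair you should plan to remove the dye before the protein goes in.

A confocal focus cannot tell a protein on the promoter from one on the dye at the end of the same short fragment. Both make the coordinate count as occupied. Your empty coordinates measure only sticking to the surface. The mutant cannot settle things alone either, since signal there could come from its dye or from real binding to the altered DNA.

Organize the work as follows.

1. Build an NdeI site into the labeled primer so that digestion releases about ten nucleotides along with the dye. Check that the site is unique in both fragments.
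2. Put the anchor on the other primer, so that the whole promoter, including the downstream element, stays on the surface after cutting.
3. Tether the DNA, scan the Atto633, and store the coordinates. Choose your empty coordinates now, while you can still see where the DNA is.
4. Digest in the chamber without unmounting it, and wash out the enzyme and released ends. Expect about 95% of the dye to leave. That number does not tell you how far false binding falls.
5. Add labeled TFIID, using the same concentration and incubation time for both templates.
6. Revisit the stored coordinates, score protein fluorescence, and correct for the signal at the empty ones.

Your instrument already finds molecules from a coordinate list, so the dye's work is finished after the first scan. Digest both templates at that point, and judge the downstream element from the occupancies you measure afterward.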